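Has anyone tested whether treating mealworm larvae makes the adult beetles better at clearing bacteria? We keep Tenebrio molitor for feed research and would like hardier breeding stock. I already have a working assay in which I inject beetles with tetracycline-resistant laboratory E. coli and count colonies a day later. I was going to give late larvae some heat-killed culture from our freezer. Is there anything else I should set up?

Yes, add live E. coli and treat that as your main group. In Anopheles mosquitoes, living cells injected into larvae can cut adult loads by well over half, while heat-killed ones offer essentially nothing. Undegradable beads also help, so the trigger may need to stay in the body through pupation. With only your frozen stock, you could miss a real effect.

That evidence is narrow, and killed bacteria may well work in beetles. Find out by comparing five groups: no injection, sterile LB, live culture, culture heated at 95°C for 10 minutes, and 1 µm carboxylate-modified microspheres at 0.2% solids in PBS.

Use a fresh, tetracycline-sensitive strain for the larvae, and plate it to confirm the dose. Mosquito larvae take about 34,000 colony-forming units, but pilot a range that lets your mealworms pupate normally. Count the adult challenge on tetracycline, with ten or more beetles per sex and group in each of three runs. Plate some unchallenged beetles without antibiotic to look for the larval strain.

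Finally, measure survival separately, because better clearance does not guarantee hardier breeders.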